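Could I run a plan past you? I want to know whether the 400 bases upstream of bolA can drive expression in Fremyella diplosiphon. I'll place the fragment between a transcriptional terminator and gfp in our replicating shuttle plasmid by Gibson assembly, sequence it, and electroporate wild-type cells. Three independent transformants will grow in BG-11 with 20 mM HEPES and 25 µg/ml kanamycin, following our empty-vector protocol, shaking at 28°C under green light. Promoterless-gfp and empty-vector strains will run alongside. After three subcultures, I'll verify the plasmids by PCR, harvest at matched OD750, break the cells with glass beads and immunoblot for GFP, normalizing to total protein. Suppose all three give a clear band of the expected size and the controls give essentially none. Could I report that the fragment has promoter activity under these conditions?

A GFP band needs a transcript, so my first question is where that transcript could start. Transcription from the resistance gene or replication region could run into gfp, but the upstream terminator should stop most of it, and any leakage should also appear in the promoterless strain. Assembly could conceivably create a promoter at a junction, but Gibson joins need add no extra sequence, and you will have sequenced the construct.

Next I consider what happens to the plasmid over three subcultures. It could be lost, rearranged or recombined with the chromosome through the shared 400 bases, placing gfp behind native upstream signals. However, integration of a replicating plasmid through such short homology should be uncommon, and it is an unlikely explanation for clear bands in three independent transformants. Kanamycin selection and PCR support plasmid retention. Spontaneously resistant cells lacking the plasmid would weaken the signal, and could not create it.

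The culture conditions could influence how much protein is made. Green light changes the pigment composition of Fremyella, and illuminated HEPES can generate some peroxide, which might affect a stress-associated gene such as bolA. Your controls share those conditions, though, and your claim is explicitly limited to them.

Finally, the protein has to reach the blot and be identified correctly. Incomplete breakage or proteolysis would lose GFP, which cannot explain a positive result. Abundant phycobiliproteins could complicate fluorescence measurements, but you are using an antibody and checking size, and any pigment signal or cross-reaction would appear in the empty-vector lanes. Their contribution to total protein matters little when the comparison is a clear band against essentially none. The fragment might also supply a ribosome binding site, but that would still need transcription, which the terminator largely excludes from upstream.

I would go ahead as planned. With the result you describe, I am confident you could report that the fragment has promoter activity on this plasmid under these conditions, with little risk of misleading anyone.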